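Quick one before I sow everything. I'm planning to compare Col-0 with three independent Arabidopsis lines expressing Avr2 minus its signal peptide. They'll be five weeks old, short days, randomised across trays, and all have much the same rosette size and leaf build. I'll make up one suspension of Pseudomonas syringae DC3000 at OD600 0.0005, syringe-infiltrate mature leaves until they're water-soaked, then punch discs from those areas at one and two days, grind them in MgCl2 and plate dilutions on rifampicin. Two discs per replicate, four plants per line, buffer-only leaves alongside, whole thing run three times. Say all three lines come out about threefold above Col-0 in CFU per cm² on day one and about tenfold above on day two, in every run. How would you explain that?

The first step to examine is infiltration, since the syringe sets the starting dose as well as wetting the leaf. Flooding fills the intercellular air space, so the bacteria delivered per square centimetre equal the suspension density multiplied by that volume. To explain the day-one result, all three transgenic lines would need about three times the air space of Col-0. With similar leaf build and one shared suspension, a difference of roughly tens of percent is more credible. A dose difference would also tend to give a constant or shrinking ratio, whereas this one widens from threefold to tenfold.

The liquid itself has another effect, because a wet apoplast favours Pseudomonas growth. Lines that stayed flooded much longer could gain an advantage, but similar leaves in randomised trays should clear within roughly an hour or two. Letting them lose their water-soaked appearance before covering the trays is enough. Syringe wounding is common to all genotypes, and any altered response to it would itself be an effect of the transgene.

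Grinding releases plant compounds that could reduce plating efficiency, but these are quickly diluted in MgCl2, which is gentle on the bacteria. Recovery would have to differ tenfold between otherwise similar leaves, which is implausible. Rifampicin selects for DC3000 equally in every sample, and the buffer-only leaves would expose resistant contaminants.

The best explanation is therefore that Avr2 makes Arabidopsis more susceptible, allowing greater net bacterial multiplication over the two days. Agreement among three independent lines argues strongly against an insertion-site effect, and the missing signal peptide points to action inside plant cells. Suppression of basal, pattern-triggered immunity is the likeliest mechanism, although counts alone do not establish it, and flg22-induced oxidative burst or callose assays would test it. The experiment can be sown as planned, with day-zero discs as an easy way to document equal delivery.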